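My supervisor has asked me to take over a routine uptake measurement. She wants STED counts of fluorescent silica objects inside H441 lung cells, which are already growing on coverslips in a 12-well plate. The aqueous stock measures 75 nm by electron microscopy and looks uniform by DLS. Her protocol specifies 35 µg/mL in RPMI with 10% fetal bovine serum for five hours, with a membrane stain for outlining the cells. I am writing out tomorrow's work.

I will dilute the stock freshly into the serum-containing RPMI, exactly as written, because countable images depend on that step. The trouble with silica comes when serum is left out. It can then look fine by DLS and still form micrometre-wide lumps on membranes, too bright for the detector and too featureless to segment. Her protocol already includes serum, so I have nothing to redesign.

For my records, the number concentration is N = C/(ρπd³/6). With C at 35 µg/mL, ρ at 1.8 g/cm³ and d at 75 nm, I get close to 9 × 10¹⁰ per mL, a normal starting dose.

I will swap the medium for 1 mL of suspension per well, leave the plate for five hours in the CO₂ incubator at 37 °C, wash twice and fix, staining as she specifies. I will save the supernatant for a lactate dehydrogenase assay to confirm that the membranes stayed intact.

The first coverslip gets the customary preview, as these conditions are not established for every cell line. I expect separate dots, and would only reduce the dose if I actually saw clumps.

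Then I will image each cell from bottom to top, using 30 nm pixels and slices 130 nm apart. The analysis is our usual deconvolution, Otsu thresholding and watershed. An object counts only if all of it falls within the filled cell outline.

She will get objects per cell, labelled as uptake in 10% serum. If she also wants particle numbers, I can convert each cluster's width w using w/d, 0.91(w/d)² and 0.74(w/d)³ for chains, sheets and spheres. Those go in a separate column as an approximate range, since blur exaggerates widths and bleaching removes dim particles. The protocol can run tomorrow unchanged.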